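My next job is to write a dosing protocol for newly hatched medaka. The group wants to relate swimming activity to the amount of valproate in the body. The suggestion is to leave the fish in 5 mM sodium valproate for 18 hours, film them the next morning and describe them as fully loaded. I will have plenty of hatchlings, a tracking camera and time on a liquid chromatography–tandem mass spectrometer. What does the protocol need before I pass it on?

The words "fully loaded" assume that the level rises and stays there. In AB zebrafish aged 6–7 days, 5 mM valproate gives a whole-body level of a few percent of the bath at 1 hour, and about two-thirds less by 18 hours. Results differ from lab to lab, and I can't assign those numbers to medaka. If medaka behave similarly, though, we would be calling the less exposed fish fully loaded. I therefore need levels and behavior at both times.

1. I will set up 1-hour and 18-hour soaks, each with three pools of six hatchlings. Staggered starts will let me harvest them all at the same age.
2. I will keep them in the dark at our normal medaka temperature. The zebrafish recipe uses 28.5 °C.
3. I will rinse each pool for 15 seconds in 1% bovine serum albumin, then give all pools the same thorough wash. Extra fish will be dipped and washed at once, since a little clinging bath could swamp a low internal level.
4. I will extract the pools and quantify valproate on the spectrometer, calibrating in extract from untreated medaka.
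5. I will record the final drug concentration and pH of each bath, and the health of the fish.
6. I will film siblings after each soak, comparing drug alone with solvent alone, so that every activity reading has a matching level.

If the dipped fish carry substantial drug, I will improve the wash and start again. If the bath has drifted or the fish look unwell, I will first try buffering or renewing it, or reducing the dose, and then repeat the measurement.

Once the run is clean, the choice follows from the numbers. If levels hold or rise, I will keep the overnight soak and quote our own figures. If they fall, I will specify 1 hour as the higher-exposure treatment.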